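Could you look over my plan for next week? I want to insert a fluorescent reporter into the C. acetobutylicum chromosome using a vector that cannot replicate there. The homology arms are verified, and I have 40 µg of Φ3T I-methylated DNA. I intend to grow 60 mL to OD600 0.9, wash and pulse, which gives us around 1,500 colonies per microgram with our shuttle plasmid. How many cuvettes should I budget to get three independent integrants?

Collecting a dense culture is standard practice, but integration is so rare that those cells could use up all your DNA without giving a colony. Before adding cuvettes, switch to younger cells. A preparation built around them can be roughly three orders of magnitude more efficient.

Grow 320 mL in anaerobic 2×YTG, about five times your usual volume, and stop at OD600 0.2–0.25. That timing is your priority. Wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL and add DMSO to 10%. Spare aliquots reportedly keep at −80°C.

Chill 590 µL with at least 10 µg of vector for two minutes, then pulse in a 4 mm cuvette at 2.0 kV, 25 µF and infinite resistance. Recover in 10 mL of warm medium for four hours or more before plating. Even good cells give only 10–20 integrants, and some may be siblings, so plan three separate pulses, scaling up the culture slightly.

Not every lab sees this improvement, so try your shuttle plasmid first. If its yield hasn't moved, recheck the harvest OD and methylation.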